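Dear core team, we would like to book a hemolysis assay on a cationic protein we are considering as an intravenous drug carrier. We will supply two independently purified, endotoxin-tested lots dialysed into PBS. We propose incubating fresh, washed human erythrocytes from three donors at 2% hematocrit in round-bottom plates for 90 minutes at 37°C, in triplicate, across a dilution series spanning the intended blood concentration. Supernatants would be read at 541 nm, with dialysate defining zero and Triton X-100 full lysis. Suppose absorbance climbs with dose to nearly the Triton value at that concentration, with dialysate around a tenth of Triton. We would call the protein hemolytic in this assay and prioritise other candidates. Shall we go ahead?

Our scale runs from dialysate to Triton, so let's check whether either end could make a harmless protein look lytic. Dialysate is a well-matched zero because it shares the protein's buffer, including any small contaminants left after dialysis. A tenth of Triton is a somewhat high background, perhaps from plate absorbance and handling damage. That would complicate a claim of a few percent lysis, but it cannot explain a dose-dependent climb across almost the whole range.

At the top end, Triton wells contain detergent and dissolved membranes, whereas protein wells may retain ghosts. Detergent can shift the hemoglobin signal a little, and a strong signal can approach the reader's limit. Either could distort the exact percentage, but we would still need substantial hemoglobin release to get near that reading.

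Could the protein supply the absorbance itself? An ordinary protein without a chromophore absorbs negligibly at 541 nm. A cationic one might aggregate or agglutinate cells, but large clumps should sediment when we separate the supernatant, and scatter rivalling fully lysed 2% cells would mean obvious cloudiness. Binding hemoglobin and dragging it into the pellet would lower the signal, hiding lysis. Two independent, endotoxin-tested lots also make a one-off contaminant unlikely.

The larger gap is between washed cells and blood. Plasma proteins may bind the carrier, and whole blood has roughly twenty times as many cells to share the dose, so we may be overstating what would happen in circulation. However, the claim is confined to this assay, and the decision is only which candidates to pursue first. Near-complete lysis at the intended concentration is a reasonable basis for that.

We can go ahead as planned. With that result, I would be confident in calling the protein hemolytic in this assay and treating it as a high enough risk to prioritise other candidates.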